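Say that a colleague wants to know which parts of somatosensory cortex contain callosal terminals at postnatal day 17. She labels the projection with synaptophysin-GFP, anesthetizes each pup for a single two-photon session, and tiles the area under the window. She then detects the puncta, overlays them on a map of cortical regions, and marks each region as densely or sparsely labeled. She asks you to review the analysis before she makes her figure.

Her analysis is sound. Some puncta in young callosal axons move, split or merge over minutes, and this matters when positions are matched between sessions, where a relocated punctum can be read as one loss and one gain. She images each pup once and scores neither gains nor losses. Her map records where the label lies at that age, and it does not depend on recognizing any punctum a second time. She should make the figure as planned and describe it as the regional distribution of labeled callosal puncta at day 17.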